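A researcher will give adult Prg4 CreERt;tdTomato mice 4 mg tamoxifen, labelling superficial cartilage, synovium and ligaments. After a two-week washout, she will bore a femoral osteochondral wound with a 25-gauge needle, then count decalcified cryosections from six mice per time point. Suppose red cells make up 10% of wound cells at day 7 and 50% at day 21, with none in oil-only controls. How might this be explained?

I picture a Prg4-expressing cell seeing tamoxifen, recombining within days and staying red, along with all its descendants. After two weeks little drug should remain, so a marrow cell that switches on Prg4 in the wound should stay dark. The negative oil controls also argue against spontaneous recombination.

Then the needle arrives. If I am a superficial chondrocyte in its path, I might be pushed into the hole, but I am likely to be crushed, and if I survive I remain trapped in matrix. A hole about 0.5 mm wide displaces roughly hundreds of labelled cells, whereas the repair tissue holds perhaps tens of thousands. Fragments could contribute a little at day 7, and would be recognisable as cartilage, but they could hardly supply half the cells at day 21 without extensive outgrowth.

If I am a synovial lining cell, I experience bleeding and inflammatory signals within hours, divide over the following days, and can crawl onto the clot. Unlabelled marrow and inflammatory cells get there first. Their later departure raises the red percentage, but going from 10% to 50% by loss alone would require about nine-tenths of them to disappear. That is unlikely in a defect filling with tissue, and absolute counts would show it.

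My reading is that cells expressing Prg4 before injury, or their descendants, progressively populate the wound through migration and proliferation. Synovium is the likeliest main source, although this label cannot distinguish it from superficial cartilage or ligament, and red fluorescence alone doesn't show that the cells have become cartilage.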